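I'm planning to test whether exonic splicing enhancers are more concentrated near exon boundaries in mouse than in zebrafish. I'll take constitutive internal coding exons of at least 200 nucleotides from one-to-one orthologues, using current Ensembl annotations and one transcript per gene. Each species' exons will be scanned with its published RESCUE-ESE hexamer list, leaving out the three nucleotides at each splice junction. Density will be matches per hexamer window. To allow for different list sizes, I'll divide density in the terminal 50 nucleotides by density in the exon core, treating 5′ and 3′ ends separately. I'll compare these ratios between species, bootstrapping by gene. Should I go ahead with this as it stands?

Your 200-nucleotide minimum leaves a core of roughly 100 nucleotides or more, so the regions do not overlap, although the result will describe unusually long exons. Trimming the junctions removes most of the exonic splice-site consensus. Counting noise should also be small. A few thousand exons, with about 45 windows per end and a match rate near ten percent, give over ten thousand matches per end. Even allowing for overlapping hits, the ratios should be precise to a couple of percent, and bootstrapping by gene handles the clustering.

Dividing by core density cancels list size, provided that the hexamers on a longer list have the same average positional preference as those on a shorter one. That is not assured. The lists were selected statistically from separate genomes, using contrasts between exons and introns and between weak and strong splice sites, so they can differ in both composition and the share of hexamers that are real enhancers.

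Suppose, for illustration, that true enhancers are 30 percent denser at the boundaries in both species. If they supply 80 percent of core matches for one list and 50 percent for the other, with the remainder evenly distributed, you would measure ratios of 1.24 and 1.15. That gap is several times your sampling error and about as large as a plausible species difference, despite identical biology. Composition can act on a similar scale, since a two percent relative rise in the favoured bases near boundaries compounds to about twelve percent over six positions. Because each species has its own list, the bootstrap cannot separate these effects from a species effect.

As it stands, you run a substantial risk of reporting a difference between lists as a difference between animals. Scan both species with both lists, compare the species within each list, and claim greater boundary concentration in mouse only if it holds under both.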